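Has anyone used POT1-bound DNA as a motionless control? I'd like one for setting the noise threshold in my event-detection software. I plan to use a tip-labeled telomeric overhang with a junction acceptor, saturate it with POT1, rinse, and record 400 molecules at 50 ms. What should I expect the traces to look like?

Top answer. You are choosing a standard for stillness on the strength of one measured gap. When something moves toward a place other than the reference point, that gap changes less, so real motion can pass for noise.

Expect mostly low FRET, with brief rises in some traces. POT1-bound tips do swing back toward the duplex, and a junction acceptor mutes those swings. If you treat them as noise, your threshold will be too high and your software will reject real events.

Even a flat, low trace from this pair can't certify a tail that never loops. Before adopting the control, compare it with acceptors around four and eight base pairs inside, keeping the tip donor and imaging conditions fixed. Take bare and bound baselines for each, and read traces one by one. Larger excursions at an inner position would show that your control moves, in which case set the threshold with a short, fully paired duplex.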